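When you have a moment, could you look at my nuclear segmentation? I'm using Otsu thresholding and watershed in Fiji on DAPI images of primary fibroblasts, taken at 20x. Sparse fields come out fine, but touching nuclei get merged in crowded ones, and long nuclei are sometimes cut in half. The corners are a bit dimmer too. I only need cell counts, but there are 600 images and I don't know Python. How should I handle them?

I'd switch to StarDist in Fiji, which handles touching and elongated nuclei much better than watershed and needs no Python.

1. Enable the StarDist, CSBDeep and TensorFlow update sites, then restart.
2. Run the "Versatile (fluorescent nuclei)" model with its defaults. It usually tolerates mildly dim corners. If long nuclei still split, downscale twofold.
3. Compare with hand counts on ten images, including crowded fields, aiming for agreement within about 5%. Lower the probability threshold if dim nuclei are missed.
4. Capture the steps with the Macro Recorder and run them through Process > Batch > Macro, printing each filename and ROI count. Reset the ROI Manager between images so counts don't accumulate.

If installation proves troublesome, use CellProfiler with illumination correction and shape-based declumping.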